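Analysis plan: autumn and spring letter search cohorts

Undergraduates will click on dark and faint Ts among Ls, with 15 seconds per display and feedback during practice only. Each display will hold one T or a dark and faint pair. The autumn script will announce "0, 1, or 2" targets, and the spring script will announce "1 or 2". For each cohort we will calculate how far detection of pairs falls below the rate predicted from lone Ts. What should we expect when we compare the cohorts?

We expect a larger shortfall in spring, possibly about threefold, even though both cohorts should find complete pairs about equally often. Students promised a target search longer while they have found nothing, and they find more lone Ts. This raises the benchmark against which their pairs are judged.

For each participant, we will compute subsequent search misses as:

SSM = P(hit dark T alone) × P(hit faint T alone) − P(hit both together).

We will tabulate all three probabilities beside the score and quote both scripts. The score alone would make better lone-target detection look like worse second-target detection.

Wording is the likely cause of the expected gap, but this design cannot separate it from semester. To settle that, a follow-up will randomly assign the scripts on identical displays, counting timeouts as 15 seconds. Longer searches on misses and a higher baseline, with similar pair accuracy, would show dependence on wording, without identifying the truer estimate.

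We will describe the spring cohort as worse on two-target displays only if its pair accuracy is itself lower.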